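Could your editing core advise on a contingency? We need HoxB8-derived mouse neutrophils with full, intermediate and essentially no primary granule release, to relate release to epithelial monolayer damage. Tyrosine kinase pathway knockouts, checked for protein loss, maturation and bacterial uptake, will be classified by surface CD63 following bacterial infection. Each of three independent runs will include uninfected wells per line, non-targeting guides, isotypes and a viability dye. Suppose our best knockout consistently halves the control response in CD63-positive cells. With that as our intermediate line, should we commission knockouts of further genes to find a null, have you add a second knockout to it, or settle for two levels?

A neutrophil in the infected well meets bacteria, engulfs them and begins moving membrane between its surface, endosomes and phagosomes. Primary granules that fuse with the surface deliver CD63 and discharge elastase and myeloperoxidase. But CD63 also resides in late endosomes and lysosome-related compartments, which can reach the surface during uptake or membrane repair. The cell is then harvested, washed and stained. Whatever it secreted goes out with the supernatant, and it counts as positive once it carries enough CD63 to cross a gate.

Your controls deal with several other explanations for a halved response. Confirmed protein loss argues against incomplete editing, and the maturation and uptake checks cover cells that are immature or fail to engulf bacteria. Uninfected wells, isotypes and the viability dye cover baseline staining, nonspecific binding and dead cells. None shows that the remaining infection-induced CD63 on live cells represents release of granule contents. A line with half as many positive cells could be secreting half as much, nearly as much or almost nothing, and would repeat consistently in each case.

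That matters for all three options. If this knockout already releases essentially nothing, further editing would chase a CD63 signal that may never disappear. You would also label a null as intermediate, and could attribute its remaining epithelial damage to granules when oxidants or the bacteria were responsible.

Before commissioning anything, measure released myeloperoxidase or elastase from the existing lines under the same infection conditions, as a fraction of total cellular content, with matched uninfected wells and a lysis measure such as LDH. If the best knockout is at baseline, make it your null and look among the weaker knockouts for the intermediate. If it releases a clearly intermediate amount, keep it in that role and have us add a second knockout to it. If release is barely reduced, move to further genes and select them on secreted enzyme.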